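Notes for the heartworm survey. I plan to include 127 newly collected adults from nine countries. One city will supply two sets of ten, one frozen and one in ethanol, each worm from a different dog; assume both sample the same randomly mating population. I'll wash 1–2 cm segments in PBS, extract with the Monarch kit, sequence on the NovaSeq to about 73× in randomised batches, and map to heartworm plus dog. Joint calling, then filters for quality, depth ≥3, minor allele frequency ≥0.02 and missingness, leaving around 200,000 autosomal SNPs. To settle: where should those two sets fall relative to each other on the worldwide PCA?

PCA places worms according to allele differences shared across many SNPs, so the leading axes capture the largest correlated patterns in the data, which in a worldwide collection should be geographic. Two sets drawn from one randomly mating population have the same expected allele frequencies. Taking each worm from a different dog also makes it unlikely that a family of siblings will pull one set away.

Could errors from extraction, sequencing or calling separate them anyway? To do so, the errors would have to recur at the same sites in one set, be largely absent from the other, and affect enough of the 200,000 SNPs to compete with differences between countries. Storage is the only systematic difference, and both freezing and ethanol preserve DNA well enough for short reads. Even if the ethanol samples are somewhat more fragmented, that changes insert size far more than base identity. At about 73×, a typical heterozygous site has around 35 reads per allele, so stray miscalls rarely alter a genotype, and few calls will sit near the depth floor of 3. The frequency filter requires about six copies among 254 chromosomes, which removes errors private to one or two worms. Washing and mapping against dog deal with host reads, extraction and calling are shared, and randomisation keeps batch from tracking storage. The remaining error is too small and scattered to move either set appreciably.

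The frozen and ethanol sets should therefore fall on top of each other, forming one intermingled cluster within their region's group. Individual worms will scatter a little because each has its own genotype, but the gap between the two set centres should be no more than expected from splitting twenty worms at random, and tiny beside the distances between differentiated regions. Treat them as one population of twenty in the downstream analyses.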